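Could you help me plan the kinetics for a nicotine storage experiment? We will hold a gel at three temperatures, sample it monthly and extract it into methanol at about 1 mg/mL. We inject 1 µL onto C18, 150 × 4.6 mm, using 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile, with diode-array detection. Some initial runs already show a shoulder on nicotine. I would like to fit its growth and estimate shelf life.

First establish whether that shoulder belongs to the gel. Your retention depends on a dilute chaotropic counterion, and under those conditions even 1 µL of methanolic sample can create changing peak shapes, despite being under 0.1% of the void volume. You could end up fitting a rate to an injection artifact.

1. Prepare fresh nicotine in methanol and in mobile phase, and inject equal loads repeatedly. Shoulders confined to methanol point to the solvent.
2. Move to 20 mM salt in the aqueous component, and make final extracts in mobile phase if possible. This is the main correction. If both changes are impossible, inject 0.5 µL.
3. Overlay about six injections of your most concentrated real extract, checking shape as well as area. The evidence behind these settings is limited, so confirm them on your column.
4. Compare any remaining extra peak's UV spectrum with nicotine's. A match means it could still be nicotine, though it does not prove identity.
5. Repeat time zero with the final procedure. Then fit nicotine loss and confirmed degradant growth, and estimate when each reaches its specification limit.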